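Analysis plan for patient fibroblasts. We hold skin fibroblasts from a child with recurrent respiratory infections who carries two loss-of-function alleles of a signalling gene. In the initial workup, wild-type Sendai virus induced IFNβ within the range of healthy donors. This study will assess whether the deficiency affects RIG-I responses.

The primary comparison will be patient versus control responses to established C- or V-deficient Sendai, run alongside wild-type virus at matched dose and time. Wild-type virus carries interferon antagonists and can leave partial defects invisible. That precedent comes from one mouse adaptor and may not extend to humans. We will also test Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. For each stimulus, we will analyse interferon, IL-6 for NF-κB, early IFNα for IRF7, and IRF3 dimers separately. Signalling will be classed as preserved only if all are normal.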